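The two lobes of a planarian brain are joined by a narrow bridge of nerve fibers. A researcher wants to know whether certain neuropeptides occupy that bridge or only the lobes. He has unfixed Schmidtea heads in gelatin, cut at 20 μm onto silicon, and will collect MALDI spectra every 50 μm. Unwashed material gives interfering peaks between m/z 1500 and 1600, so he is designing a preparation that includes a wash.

Start with what makes a pixel bright. Roughly,

signal ∝ tissue coverage × local peptide content × detection efficiency.

A dark bridge indicates little peptide only if the other two factors hold steady. A split 25 μm wide could remove half the coverage of a 50 μm pixel, so preserving the section is part of the measurement.

Next, consider what washing leaves behind. Liquid fills the pores, and evaporation forms a meniscus in each. For surface tension γ and pore radius r, the suction is about 2γ/r. Even isopropanol gives around 0.4 MPa at a radius of 100 nm. This is the likely source of cracking in these sections, and it arises whether he uses flowing nitrogen or a desiccator.

He therefore needs a route from liquid to gas that never crosses a phase boundary. Carbon dioxide provides one around its critical point, near 31 °C and 1070 psi. Water mixes poorly with liquid CO₂, whereas isopropanol mixes with both. That sets the order of operations:

1. Clear the interference with ice-cold 150 mM ammonium acetate for 10 s, then immediately replace the water with pure isopropanol for 30 s.
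2. Immerse the section in about 10 ml of isopropanol in a critical point dryer. **Any drying during this transfer defeats the purpose.**
3. Introduce bone-dry liquid CO₂ with a 90 s slow fill and a 30 s normal fill. Purge for 4 min, continuing if solvent persists.
4. Exceed 1200 psi and 31 °C for 4 min.
5. Release slowly to 550 psi, staying warm so that liquid cannot return, then vent.
6. Apply sublimed α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm².
7. Raise extraction efficiency with 225 s at 85 °C in a humidity chamber holding 1 ml of 5% acetic acid.

This argument predicts less cracking, but practical support is only qualitative and tissue can still detach. He should confirm an intact bridge in photographs from before washing and after drying, the absence of the interfering peaks, and agreement between known neuropeptides and nuclear-stained ganglia.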